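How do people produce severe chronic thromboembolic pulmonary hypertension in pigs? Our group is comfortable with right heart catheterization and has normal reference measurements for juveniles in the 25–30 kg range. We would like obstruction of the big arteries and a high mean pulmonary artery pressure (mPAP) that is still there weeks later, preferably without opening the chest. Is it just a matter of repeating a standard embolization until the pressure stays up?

What you inject matters most. Repeating the usual materials tends to leave you below 40 mmHg, because pigs break down clot and microspheres end up in small vessels. Even beads plus short bits of suture give only mild disease. Use long silk by itself. It seems to tangle in the main and lobar arteries, where it remains as fibrin-covered plugs, so you can skip clot, beads, drugs and ligation.

1. Have 30 sterile strands of size 0 silk ready, each 15 cm long. You will usually use 15–30 per procedure. Don't chop them for easier loading.
2. Keep the anesthetized pig normocapnic on room air, or changes in vascular tone will confuse your readings.
3. Park a long 6 Fr sheath in the target pulmonary artery. Swap the valve for a Y-connector and run a thin pressure catheter through it.
4. Push each strand in hard with its own flush from a 10 mL saline syringe. Budget an hour and roughly 150 mL.
5. Do the smaller left side first, the right a week later, and the left a week after that. On the right, get past the cranial lobe takeoff so that lobe stays perfused.
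6. Quit when mPAP tops 40 mmHg the first time, 45 the second and 50 the third. Quit regardless if output drops, systemic mean goes under 60 mmHg or contrast shows complete blockage.
7. Reassess four weeks after the final procedure. Look for mPAP around 50 mmHg and resistance around 10 Wood units, using (mPAP − left ventricular end-diastolic pressure) / cardiac output because the wedge can mislead.
8. Verify the plugs by angiography and necropsy, and check the spared lobe for thickened arteriolar media. If pressure disappoints, locate the silk before adding anything.

The track record is short and confined to young males, so pilot it in your own stock. Some pigs may die of acute right ventricular failure despite these precautions. Also expect foreign-body inflammation, and don't count on overt chronic heart failure, as the ventricle is still compensated at four weeks.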